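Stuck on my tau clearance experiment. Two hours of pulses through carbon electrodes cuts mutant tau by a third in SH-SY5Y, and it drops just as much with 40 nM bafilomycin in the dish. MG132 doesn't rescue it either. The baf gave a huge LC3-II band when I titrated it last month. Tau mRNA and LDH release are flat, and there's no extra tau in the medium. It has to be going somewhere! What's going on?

My first suspicion is that the bafilomycin block isn't holding in the stimulated dish, so this could still be autophagy. Pulsing can largely erase the LC3-II buildup, though why is unsettled. The cells may regain degradation or make fewer autophagosomes, or carbon and electrolysis may remove the drug, and 40 nM leaves little margin. Last month's titration doesn't test that, and MG132 needs its own check.

Blot LC3-II, p62 and ubiquitin conjugates in sham and stimulated tau cells, with and without each drug. Your existing lysates will do if harvested as pulsing ended, before markers could rebuild. If bafilomycin raises LC3-II much less under stimulation, the block is unverified. Then check lysosomal acidity with LysoTracker, and pulse drug medium without cells for two hours, transfer it to resting cells, and compare with unpulsed drug and pulsed vehicle. If activity is lost, pretreat for an hour with 100 to 200 nM or try platinum electrodes. If it survives, try leupeptin plus E-64d (which also inhibit calpain) or ATG7 knockdown. Validate any fix under stimulation.

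If both blocks hold, calpain is next. Pulses can raise calcium, and calpain readily cuts tau into fragments your antibody may miss. Look for 145/150 kDa spectrin fragments, and try rescue with calpeptin or brief calcium removal using EGTA. MG132 also inhibits calpain at higher doses, so a verified block would make this less likely.

Otherwise, the tau may still be there, either insoluble or with a modified epitope. Lyse a dish directly in hot SDS buffer without spinning, and probe with phosphorylation-independent antibodies to two different regions. I'd do this alongside the drug check, since it takes just one more gel. If the drop disappears, you're looking at extraction or detection rather than clearance.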